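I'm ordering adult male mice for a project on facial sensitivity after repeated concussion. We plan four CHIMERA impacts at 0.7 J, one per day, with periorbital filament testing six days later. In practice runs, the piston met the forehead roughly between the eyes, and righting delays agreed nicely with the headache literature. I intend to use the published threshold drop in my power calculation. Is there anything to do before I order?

Move the impact back over bregma, fix that head position using external landmarks, and confirm contact with an inked piston. Striking about 5 mm forward can leave thresholds close to sham, even though it is nearer the skin you test. Righting is delayed similarly at both sites, so your agreement with the literature does not justify borrowing its effect size.

Because this pattern rests on limited evidence, first pilot both positions at 0.7 J alongside shams. Estimate the difference between positions with a confidence interval, then size your order for the site you adopt.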